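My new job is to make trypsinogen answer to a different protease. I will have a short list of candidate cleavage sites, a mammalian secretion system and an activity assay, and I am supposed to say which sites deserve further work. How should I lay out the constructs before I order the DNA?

My first instinct is to cut out the old propeptide and drop each site in. But losing that acidic stretch can leave much less activity after activation. My assay reflects folding, purity and access as well as sequence, so I could end up crossing off a good candidate.

I'll therefore keep the full propeptide after the signal peptide, followed by the candidate and then mature trypsin. Each cut has to leave isoleucine at the new N-terminus.

The advantage is known with one prostate-specific antigen site in HEK293T cells, so I can't assume it for my list. I'll make site-only partners with the same C-terminal His tag and blot for secretion. Then I'll track cleavage and Vmax over 24 hours using equal protein, with and without activator. Any site that fails both ways gets a free-peptide test.

Enterokinase will still activate the longer proteins. If the eventual use forbids that, I'll remove its site and try a non-cleavable spacer, knowing that this is unproven. For now, I'll order pairs and treat the propeptide-bearing version as my default.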